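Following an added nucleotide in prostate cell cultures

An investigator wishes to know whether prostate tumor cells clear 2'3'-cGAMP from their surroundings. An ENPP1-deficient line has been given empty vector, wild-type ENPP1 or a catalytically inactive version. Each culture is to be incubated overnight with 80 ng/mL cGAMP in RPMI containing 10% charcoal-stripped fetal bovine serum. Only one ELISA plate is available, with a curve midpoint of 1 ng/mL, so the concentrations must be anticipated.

Substantial loss should be expected only in the wild-type ENPP1 culture. The vector, inactive-enzyme and cell-free wells should all retain most of the original 80 ng/mL.

This prediction follows from the serum. Ordinary FBS degrades cGAMP through soluble ENPP1, and it seems reasonable that a treatment aimed at small lipophilic molecules would spare the enzyme. Nevertheless, charcoal-stripped FBS can lack this activity. An investigator who assumes otherwise will prepare for traces and may underdilute the samples tenfold or more, wasting the plate.

The procedure has five steps.

1. Rinse the cultures thoroughly to remove ordinary growth serum, and add the stripped-serum medium. Prepare matching wells without cells.
2. Add cGAMP and immediately collect a reference aliquot. Collect the final samples about 20 hours later. No protective inhibitor is needed, and one would conceal the cellular activity being measured.
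3. Calculate the dilution as expected concentration divided by curve midpoint. Use 1:80 for the reference aliquots and also for the overnight vector, inactive-enzyme and cell-free samples. Assay the wild-type samples at both 1:80 and 1:8.
4. Correct the readings for dilution and obtain recovery, R, by dividing each final concentration by its reference.
5. Express cell-dependent loss as 1 − R(cells)/R(cell-free).

Read the cell-free result first. Stability has been reported for a single commercial product, without an exact half-life, and other stripping processes may behave differently. Nearly complete recovery confirms that the lot is suitable, whereas poor recovery casts suspicion on it. Unexpected loss confined to wells with cells calls for a check on serum carryover and a repeat with an ENPP1 inhibitor added 30 minutes before the cGAMP.

The prediction changes when another source of enzyme is present. Macrophages, for example, can express ENPP1 and may deplete cGAMP in a coculture even when the tumor cells cannot.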